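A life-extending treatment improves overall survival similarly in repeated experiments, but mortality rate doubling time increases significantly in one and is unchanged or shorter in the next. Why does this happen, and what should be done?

Most likely the slope and intercept are compensating for each other. Doubling time is ln 2 divided by the Gompertz slope, and slope and intercept estimates are strongly negatively correlated, so the same survival gain can appear as a shallower slope in one run and a lower intercept in the next. With 100 animals or fewer per group, a few deaths can tip the balance. Even with several hundred, a highly significant slope effect can fail to recur, because one cohort's confidence interval omits variation between cohorts.

Next comes poor model fit. Early deaths from handling or infection flatten the slope, as does a late mortality plateau. Check the log hazard plots, and try Gompertz-Makeham or logistic models, respectively. Real differences between runs are also possible, especially if control lifespans shifted, so compare food, temperature, density and drug batch. These can be hard to separate from fitting artifacts.

The quickest check is to fit each run separately by maximum likelihood, rather than regression on log mortality, and test whether the treatment's effect on slope differs between experiments, using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), where Δb is treated minus control slope. Do likewise for the intercept. Significance in one run but not another does not establish a difference. Allow for shared cages or vials, which can inflate significance.

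Lead with hazard ratios and survival curves, and give both parameters with intervals for each replicate. Pool them only if the runs are compatible, and claim slower demographic aging only if the slope effect recurs with similar direction and size. If the slope matters, size a new experiment by simulation, expecting several hundred animals per group across at least three cohorts. Otherwise, report reproducible life extension with an unresolved effect on doubling time, and assess aging through functional decline.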